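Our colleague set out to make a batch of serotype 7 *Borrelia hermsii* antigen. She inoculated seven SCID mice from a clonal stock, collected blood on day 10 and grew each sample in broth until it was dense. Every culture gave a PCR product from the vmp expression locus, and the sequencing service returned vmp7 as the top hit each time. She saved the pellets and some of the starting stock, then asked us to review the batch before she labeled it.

Most people would accept the top hits and pool the pellets, reasoning that mice without antibodies give variants no advantage. However, gene conversion occurs spontaneously, and variants accumulate alongside the surviving founder. She should expect most day-10 cultures to be detectably mixed. Multiplying the switching rate by the number of generations predicts a few percent at most, but that estimate is an unreliable guide to what typing will show. A top hit can also conceal a substantial minority.

We recommend the following steps.

1. Type the starting stock and retain its DNA as the reference.
2. Plan any replacement batch around the earliest harvest that gives enough cells, with minimal time in broth. This is the most important change. Day 3 is a sensible first choice, but its record of undetectable switching comes from immunocompetent mice. Evidence on timing is also limited to one strain, serotype and dose, so type serial samples in a SCID pilot.
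3. Amplify the expression locus from each existing culture, and run uncut and digested products next to the reference. After ruling out partial digestion, suspect a mixture wherever extra bands accompany the founder pattern or the fragment lengths add up to more than the amplicon.
4. Examine the raw traces for superimposed peaks, and resolve unclear reads by deep sequencing or by cloning the amplicon. The chance of finding a variant at fraction f among n clones is 1 − (1 − f)^n. Five clones miss a 20 percent variant about a third of the time, and about 60 are needed for a 95 percent chance of catching a 5 percent variant.
5. Pool only cultures pure enough for the intended assay, and verify the protein by immunoblot. If few qualify, collect sooner, or reclone by limiting dilution and type again.

Mixed pellets may still serve assays that ignore serotype, while recombinant Vmp is worth considering for strict specificity. Growing the cells entirely in broth would still require typing.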